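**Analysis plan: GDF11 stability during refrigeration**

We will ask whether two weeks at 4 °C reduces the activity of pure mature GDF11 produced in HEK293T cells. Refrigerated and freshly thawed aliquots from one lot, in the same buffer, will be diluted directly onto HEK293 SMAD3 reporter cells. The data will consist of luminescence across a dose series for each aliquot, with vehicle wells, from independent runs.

We will fit vehicle-subtracted dose curves and calculate retained potency as the fresh aliquot's half-maximal concentration divided by the refrigerated aliquot's, pairing them within each run.

These reporters give an extra signal, independent of expressed ligand, when partially purified, serum-free HEK293T medium has been acid-treated to activate latent growth factor. Our protein is pure and mature and undergoes no activation, so that source of signal is absent. We will therefore attribute the responses to GDF11 and report the geometric mean potency ratio with its confidence interval.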